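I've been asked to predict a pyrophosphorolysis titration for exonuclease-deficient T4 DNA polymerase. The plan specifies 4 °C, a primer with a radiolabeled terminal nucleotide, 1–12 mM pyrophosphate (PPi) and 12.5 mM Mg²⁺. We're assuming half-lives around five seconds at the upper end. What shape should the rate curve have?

Proofreading would be the obvious rival for removing label, but this enzyme lacks it.

What catches my eye is a brief measurement in a mixture that is unstable over longer times. Equilibrium tells me where a solution ends up, without saying how soon. Likewise, weakening one step of a sequence matters little if another is far slower.

My instinct would be to draw a collapse above 5 mM, from precipitation and magnesium depletion, and so discard points that may be good.

Fresh Mg-PPi actually takes about 30 seconds to precipitate. T7 polymerase stays hyperbolic to 12 mM under these conditions, probably because nucleotide release limits its rate. For T4 I can only suspect the same. I'll confirm that it doesn't bind PPi without metal, put PPi with enzyme–DNA, and start with Mg²⁺ plus 20 µM matching unlabeled dNTP. I'll sample within 20 seconds, time the turbidity, and look for single exponentials. If early rates drop at high PPi, I'll repeat with more Mg²⁺. My provisional prediction is one hyperbola, unscaled by metal occupancy.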